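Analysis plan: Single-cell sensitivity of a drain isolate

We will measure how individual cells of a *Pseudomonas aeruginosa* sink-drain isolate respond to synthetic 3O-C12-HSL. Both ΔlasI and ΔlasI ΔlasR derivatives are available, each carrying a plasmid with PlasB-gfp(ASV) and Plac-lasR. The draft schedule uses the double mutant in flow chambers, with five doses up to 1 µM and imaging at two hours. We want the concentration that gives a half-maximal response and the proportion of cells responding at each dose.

A cell's brightness depends on receptor supply and hours of accumulated GFP as well as on dose. The draft could therefore make sensitive cells look unresponsive.

1. We will use ΔlasI with chromosomal lasR intact, since Plac-lasR can provide no detectable activity in this species. Both hosts will receive solvent or 1 µM signal for six hours, and the double mutant qualifies only if it responds.
2. We will move induced cells into buffer without nutrients or signal and fit F(t) = A·exp(−kt) + background. The half-life, ln(2)/k, may be around six hours.
3. Imaging will start with uninduced exponential cells and last at least six hours. Both low and high doses will inform the endpoint.
4. Because 1 µM may not saturate, a log-spaced pilot will cover 1 nM to at least 10 µM, plus solvent. After confirming a plateau, we will add doses near the midpoint.

We will report intensity, fraction ON and growth at each dose. Findings differ among laboratories, so these checks will decide what applies to our isolate.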